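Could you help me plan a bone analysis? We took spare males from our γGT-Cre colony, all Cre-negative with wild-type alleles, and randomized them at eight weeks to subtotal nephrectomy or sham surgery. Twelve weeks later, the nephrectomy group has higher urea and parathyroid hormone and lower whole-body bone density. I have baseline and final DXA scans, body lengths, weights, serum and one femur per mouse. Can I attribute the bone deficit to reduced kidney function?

Yes, the usual analysis suits this experiment. Extra spinal checks matter when γGT-Cre is used to delete a floxed gene, because it can recombine in spine while the femur tests negative, and vertebral malformations could then distort length and density. Your mice have neither Cre nor a floxed allele, and their kidney damage was assigned at random. There is no excision to look for, so go ahead with the material you have.

1. Compare final whole-body density between groups, with baseline density as a covariate. Report the difference and its confidence interval.
2. Show mineral content, bone area, length and weight alongside it, because DXA density depends partly on size.
3. Scan the femurs by micro-CT, blind to group, for cortical thickness, porosity and trabecular bone fraction.
4. Add serum calcium and phosphate to the urea and parathyroid hormone results.

If these agree, report a bone deficit caused by surgically reduced kidney function. Poorer appetite and weight gain may be part of that effect, so avoid assigning it all to one hormone.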